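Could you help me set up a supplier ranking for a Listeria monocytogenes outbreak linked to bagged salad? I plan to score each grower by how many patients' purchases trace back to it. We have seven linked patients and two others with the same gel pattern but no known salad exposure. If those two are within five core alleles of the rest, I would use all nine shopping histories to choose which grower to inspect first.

A quick ranking could favor the wrong grower by counting two outsiders. Unlinked Listeria isolates can be closer to outbreak members than some members are to each other, misleading cutoffs, core genome UPGMA and minimum spanning trees.

Settle membership before scoring. Build a neighbor-joining tree from assembly-based or combined allele calls, ignoring missing loci pairwise, with source isolates and an outgroup of the same sequence type. Confirm with a whole-genome SNP phylogeny. Rank growers using patients inside the confirmed clade whose exposures fit, and trace the others separately for shared upstream suppliers.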